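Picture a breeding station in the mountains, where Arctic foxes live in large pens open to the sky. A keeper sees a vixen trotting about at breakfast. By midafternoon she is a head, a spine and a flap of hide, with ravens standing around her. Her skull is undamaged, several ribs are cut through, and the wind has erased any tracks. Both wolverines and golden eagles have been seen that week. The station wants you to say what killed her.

Open her mouth before you move her head. A fox seized by an eagle may bite back, and those feathers can remain after the fatal wounds have been eaten. Photograph any you find and have them identified. Eagle feathers, with no sign of another killer, mean a probable eagle kill, although this rests on few cases and an empty mouth excludes nothing. Next, search under the hide of the upper neck and shoulders for talon punctures that bled. And don't let the bones convict the wolverine. Eagles can leave the skull whole, and they can sever ribs while feeding.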